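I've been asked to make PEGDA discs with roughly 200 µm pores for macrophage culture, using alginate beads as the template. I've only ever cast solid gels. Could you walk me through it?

You cast as usual, but around packed beads that you then dissolve.

Electrospray 1.5% alginate into 100 mM calcium chloride, starting around 10 kV, 2 mL/h and a 30G needle, or buy beads. Harden for 30 minutes, sieve to 180 to 212 µm and rinse in saline.

Pack them tightly into 1 to 2 mm deep molds, since touching beads create connected pores. Wick away liquid, then flush through 15% PEGDA (3.4 kDa) with 0.1% LAP in saline. Include 2 mM acrylate-PEG-RGD for attachment. Cover and cure at 405 nm, about 10 mW/cm², for three minutes.

Shake in 50 mM EDTA, pH 7.4, at 37 °C for three days, changing daily, then in several PBS changes overnight. Long alginate chains may stay trapped after the beads dissolve. This varies between gels, so check a pilot disc's center using fluorescein-labeled alginate, and try longer washing or shorter chains if signal persists.

Check pore size after swelling. Use sterile, low-endotoxin materials throughout, because endotoxin activates macrophages.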